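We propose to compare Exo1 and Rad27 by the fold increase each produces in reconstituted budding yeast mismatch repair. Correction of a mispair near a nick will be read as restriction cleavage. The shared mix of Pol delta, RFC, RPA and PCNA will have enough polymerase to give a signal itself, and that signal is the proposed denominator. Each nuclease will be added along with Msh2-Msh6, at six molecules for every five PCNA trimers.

Cleavable DNA arises in this assay by more than one route. Pol delta can displace the nicked strand and copy past the mispair, leaving a flap. Msh2-Msh6 at our ratio shuts down nearly all of that synthesis, and either nuclease then brings product back. The shared mix therefore overstates what would form without nuclease, and dividing by it would shrink both effects.

Before comparing enzymes, we will assay the mix without nuclease in three forms: unsupplemented, with Msh2-Msh6, and with Msh2-Msh6 plus a clear excess of PCNA over it. We will accept suppression if cleavage is evident, collapses and is then restored.

Each lane will be scored for both total cleavage and mature product, using the slower migration of the flapped fragment to distinguish them. Neither score will be treated as proof of mispair recognition.

Given suppression, we will initially adopt the Msh2-Msh6 reaction lacking nuclease as the reference. Because its value will lie near zero and make ratios unstable, we will report each nuclease's effect as a difference from that reference.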